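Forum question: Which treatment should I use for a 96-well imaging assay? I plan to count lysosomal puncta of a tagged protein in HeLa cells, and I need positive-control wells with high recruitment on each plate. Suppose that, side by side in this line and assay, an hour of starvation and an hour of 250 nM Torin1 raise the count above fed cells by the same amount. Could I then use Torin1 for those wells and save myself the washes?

Best answer: Yes. This substitution goes wrong when the two treatments move a protein differently. The AP-5/SPG11/SPG15 complex is the example to remember: in cultured human cells it accumulates on lysosomes during starvation and leaves them under Torin1 or rapamycin, although all of these treatments lower mTORC1 activity.

In the case you describe, both treatments raise your count equally over a fed control, in the cells and assay you will use. That agreement means the concern does not apply to your readout, and you don't need to know the recruitment mechanism to rely on it.

Set up the plates in the ordinary way. Seed evenly, include vehicle wells as the baseline, and fix the whole plate together. Image with the same unsaturated settings throughout, and count puncta per cell with a single threshold. You can then scale each test well between the vehicle mean and the positive-control mean. For the positive-control wells on every plate, add 250 nM Torin1 in medium for one hour.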